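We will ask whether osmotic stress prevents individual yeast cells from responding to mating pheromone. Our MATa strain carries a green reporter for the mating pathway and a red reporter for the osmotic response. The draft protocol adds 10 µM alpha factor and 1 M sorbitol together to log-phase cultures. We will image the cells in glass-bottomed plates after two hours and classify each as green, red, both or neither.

Dead yeast stop making reporter and can give spurious red fluorescence, so they can pass for cells that activated only the osmotic pathway. Although sorbitol alone is well tolerated, the drafted combination can kill about a third of cells in two hours. With 0.75 M KCl, a stronger osmotic shock, the expected loss is nearer one in twenty. We will therefore amend the protocol as follows.

1. We will prepare normal-strength synthetic complete medium containing 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor. Mixing it 1:1 with culture gives 0.75 M and 10 µM.
2. We will pilot untreated, pheromone-only, KCl-only and combined conditions, staining samples with 0.01% methylene blue before treatment, at two hours and at the endpoint.
3. We will count several hundred cells per condition and divide blue cells by total cells. If combined treatment kills far more than one in twenty at two hours, the single treatments will guide which dose to lower. A milder shock is 0.5 M KCl.
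4. We will exclude dead cells by a criterion independent of both reporters and report the fraction excluded. Identically treated reporter-free cells will reveal spurious signals.
5. We will follow the response for about three hours, because salt can delay mating induction by roughly half an hour, and an early reading could mistake this for suppression. Timing may vary with the reporter.
6. We will classify living cells only, and check any separate silent or red-only group for death before interpreting it. Any sorbitol control will also be restricted to survivors.

The expected losses rest on one laboratory strain background given both stimuli simultaneously at high doses, and the mechanism is unresolved. We will repeat the viability pilot whenever the strain, doses, salt or order of addition changes.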